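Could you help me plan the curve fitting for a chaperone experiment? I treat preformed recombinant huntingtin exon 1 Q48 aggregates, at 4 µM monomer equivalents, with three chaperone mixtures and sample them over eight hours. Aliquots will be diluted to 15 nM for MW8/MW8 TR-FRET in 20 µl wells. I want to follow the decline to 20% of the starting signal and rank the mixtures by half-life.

Change the dilution before you collect anything to fit. This assay needs roughly 40 nM aggregate to register, so even your first point would probably be background, and the half-lives would describe noise. Picomolar detection with MW8 is a property of washed electrochemiluminescence plates.

Work backward from your last point. The starting concentration multiplied by 0.2 should be several times the detection limit. Starting at 1 µM final leaves 200 nM, which should suffice.

Dilute resuspended aliquots twofold in buffer containing albumin and Tween-20. Add 10 µl to 10 µl of mix holding 3.3 ng MW8-terbium and 33 ng MW8-d2, wait an hour at room temperature, and read at 665 and 615 nm.

The 40 nM figure has little evidence behind it, so first titrate untreated aggregates twofold in matching buffer, from 2 µM to about 20 nM. Your limit is the concentration giving the blank mean plus three standard deviations. Confirm that 1 µM responds proportionally.

Then fit blank-subtracted ratios, normalized to time zero, and rank the mixtures. The half-lives will describe loss of MW8-reactive material.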